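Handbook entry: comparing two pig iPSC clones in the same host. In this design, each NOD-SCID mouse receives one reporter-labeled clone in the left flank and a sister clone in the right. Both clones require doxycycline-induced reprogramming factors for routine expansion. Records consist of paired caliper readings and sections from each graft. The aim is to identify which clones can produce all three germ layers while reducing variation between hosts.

1. Inject 1.5 million cells per flank into at least six mice, because many grafts may not take. Follow undosed controls equally long to check for unsupported growth.
2. Supply 2 mg/mL doxycycline in drinking water from injection, allowing about seven weeks. Engraftment does not necessarily end transgene dependence, so early, prolonged withdrawal can make a capable clone look negative.
3. Change to plain water when the larger graft nears 10 mm, keeping combined burden within humane limits. Bulk matters because nearly nine-tenths of the volume may disappear within a week.
4. Measure both sides daily, since these timings have little supporting evidence and clones may differ.
5. Collect after seven days, or earlier if the larger graft halves in diameter or shrinks to 5 mm. Lineage markers can already be present, and waiting for regrowth risks the sample.
6. Examine histology and reporter overlap with βIII-tubulin, smooth muscle actin and SOX17 to exclude mouse tissue.
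7. Retest separately any clone whose graft was small and negative, because both flanks lose doxycycline together, whether ready or not.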